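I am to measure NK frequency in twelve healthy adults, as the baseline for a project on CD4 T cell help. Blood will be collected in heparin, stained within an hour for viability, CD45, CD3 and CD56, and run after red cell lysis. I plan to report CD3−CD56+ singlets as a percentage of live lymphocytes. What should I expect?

The familiar objection is that some T cells express CD56, but having CD3 in the panel deals with them.

A subtler question is whether a marker still belongs to the cell displaying it, since labels that relocate credit their source with places it never went. In PET cell tracking, radioactive metal escapes from dying cells and lodges in bone, imitating cell migration.

For NK cells, the corresponding trouble comes from culture in contact with activated CD4 T cells. They pick up CD3, stain faintly for CD4, and fall outside a strict gate, so those experiments need a pre-culture dye or positive NK markers.

My samples go straight from donor to stain, with no such culture, and conventional gating is appropriate for fresh blood. I will gate live CD45+ lymphocyte singlets, take the CD3−CD56+ population, and expect roughly 5–20%, varying considerably among donors.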